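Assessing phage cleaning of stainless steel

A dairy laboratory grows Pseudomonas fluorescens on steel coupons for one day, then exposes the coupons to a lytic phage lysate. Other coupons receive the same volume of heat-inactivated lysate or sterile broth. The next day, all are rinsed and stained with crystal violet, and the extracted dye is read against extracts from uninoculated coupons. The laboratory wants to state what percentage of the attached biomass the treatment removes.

It is customary to divide by the heated-lysate reading, but this assumes that a lysate which cannot infect does nothing. Heated stock can itself increase biofilm. If it raised staining by a quarter, a completely ineffective treatment would appear to remove a fifth of the biomass.

The denominator should therefore be the coupons given an equal volume of plain broth. Within each independent experiment, proceed as follows.

1. Subtract the blank and average the live-lysate (P), heated-lysate (H), and broth (U) readings.
2. Calculate percentage removal as 100 × (U − P) / U. A negative value means that treatment increased attached biomass.
3. Report the heated lysate as a separate treatment, whose percentage change is 100 × (H − U) / U.

Findings on heated stock differ among laboratories, and the increase may not occur with this organism on steel. Check by calculating H/U, and regard the two baselines as interchangeable only if it is near one. The removal figure describes the whole lysate, so separating phage particles from debris requires purified phage or phage-free lysate.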